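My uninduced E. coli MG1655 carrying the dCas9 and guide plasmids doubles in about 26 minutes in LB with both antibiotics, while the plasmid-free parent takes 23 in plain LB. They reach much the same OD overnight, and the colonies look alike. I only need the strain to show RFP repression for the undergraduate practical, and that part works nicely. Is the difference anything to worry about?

No, that difference is nothing to worry about. Maintaining two plasmids and growing in two antibiotics commonly costs E. coli a few minutes per doubling, and slight leaky dCas9 expression can add to it. With similar overnight densities, normal colonies and good RFP repression, your strain is fit for the practical as it stands.

A few routine habits will keep it that way:

- Freeze several glycerol stocks of the working clone at minus 80 °C, in 15 to 20% glycerol, and streak a fresh plate in the week before class, since repeated passaging favours cells that have lost repression.
- Keep both antibiotics in the plates and cultures, and stay with the inducer concentration and timing that already work.
- Plan the timetable around the 26 minute figure. Over five doublings, it adds only about 15 minutes.
- Have students compare induced and uninduced cultures of this same strain, dividing fluorescence by OD600 if they take readings, so that differences in density don't confuse the result.

It is also worth preparing a spare induced and uninduced pair the day before and keeping the pellets in the fridge. RFP is stable and fades mainly by dilution as cells divide, so any group that induces late or runs short of time will still have a clear result to look at.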